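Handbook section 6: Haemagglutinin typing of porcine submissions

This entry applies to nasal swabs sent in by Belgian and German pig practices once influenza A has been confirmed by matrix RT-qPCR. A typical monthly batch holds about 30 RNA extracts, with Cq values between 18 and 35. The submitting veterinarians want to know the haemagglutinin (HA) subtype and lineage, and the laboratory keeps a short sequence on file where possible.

Amplify HA with a pool containing one primer pair per circulating swine lineage. Universal pairs validated on avian viruses can miss most pig swabs, including strong ones, probably through mismatch.

1. Align recent regional avian-like H1, human-like H1, pandemic H1 and H3 separately, because a single consensus hides their differences.
2. Design each pair to span 180–230 bases across the cleavage site. Limit degeneracy and match the 3′ ends closely, since extension starts there.
3. Pool at 0.2 µM per primer, so that a single one-step RT-PCR covers every lineage.
4. Run 48°C for 30 minutes and 94°C for 2 minutes, then 45 cycles of 94°C, 55°C and 68°C for 30, 30 and 40 seconds respectively. Finish at 68°C for 2 minutes. Adapt to the kit, as enzymes differ.
5. Gel-purify to remove side products, then sequence and compare with references.
6. Expect most swabs below Cq 30 to work, but few above it. Pilot each lineage, because supporting data are sparse.
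7. If strong samples yield only other segments, review primer fit, because repetition will not fix mismatches.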